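This method is for proximity ligation assays (PLA) between mRNA and cytoskeletal filaments, using tagged probes hybridized in live cells. The usual fixative for in situ hybridization, paraformaldehyde (PFA), gives less signal than methanol for poly(A)+ mRNA and vimentin in A549 lung epithelial cells. Specifically, 1% PFA followed by Triton X-100 yields fewer puncta per probe volume and less probe overlap with PLA signal than methanol followed by acetone. Preparing the PFA in the microtubule-stabilizing buffer BRB80 instead of PBS does not close the gap. Probe volume and vimentin immunofluorescence are similar under these treatments, so good staining does not validate a fixative for PLA.

PFA may disturb the contacts or hinder their detection. Alternatively, the solvents may improve reagent access or precipitate RNA onto nearby filaments. The higher signal is therefore not necessarily the truer count. Treat values as relative, and keep fixation and permeabilization identical across the samples you compare.

For vimentin, let cells recover in growth medium for 15 minutes after probe delivery, fix in methanol for 10 minutes, and permeabilize in acetone for 2 minutes. Solvents at −20 °C are conventional. Use the same treatment for microtubules, where it maintains the PLA signal and gives better tubulin images than 1% PFA in A549 cells.

One way to run the PLA is with anti-vimentin and anti-tag antibodies each at 1:1000, dividing puncta by probe volume across whole-cell image stacks. Check specificity with untagged probes and by depolymerizing the filament, for example with 6 mM acrylamide for 4 hours for vimentin. Both controls should give almost no signal.

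The PLA advantage is established for poly(A)+ mRNA with one monoclonal vimentin antibody in A549 cells. With another mRNA, vimentin antibody or cell type, start with methanol and acetone anyway, since the choice costs little.

Check first if you work with soluble proteins, hybridize after fixation, or would have to abandon an established protocol such as 4% PFA. Run PLA on matched coverslips with methanol then acetone, your usual PFA then Triton, and PFA then acetone, including the applicable controls and measuring probe volume. Make the smallest change that raises signal with clean controls and unchanged probe volume, and otherwise keep PFA.

PFA remains appropriate for F-actin detected through phalloidin, whose binding methanol disrupts. One recipe is 1% PFA in PBS for 10 minutes, then 0.2% Triton X-100 for 5 minutes. For vimentin or microtubules after live-cell hybridization, default to methanol followed by acetone.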